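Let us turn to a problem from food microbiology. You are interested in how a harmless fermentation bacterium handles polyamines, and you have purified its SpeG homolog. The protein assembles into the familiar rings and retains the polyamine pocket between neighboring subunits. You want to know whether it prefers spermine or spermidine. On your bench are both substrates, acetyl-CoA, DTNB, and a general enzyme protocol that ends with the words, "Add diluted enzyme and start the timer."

That last instruction is the one to change. Your enzyme should stay with its polyamine throughout dilution, and acetyl-CoA should start the clock. Why? Polyamine binding orders an allosteric loop and alters subunit assembly, which may prime SpeG. Without that exposure, a SpeG can look around a thousandfold less efficient and show spermine cooperativity that the primed form lacks.

So make your buffer from 70 mM Bicine pH 8.0, 40 mM NaCl, and 0.01% Triton X-100. Leave out albumin, since it can be acetylated. Bring tag-cleaved, reductant-free enzyme to 100 µg/mL with 4 mM test polyamine, and freeze aliquots at −80°C. Next, make a 40× stock in 0.4 mM polyamine, aiming initially for 1 nM final monomer with spermine or 2.5 nM with spermidine.

Dilute that twentyfold into twice each final polyamine concentration, going up to 1.5 mM final. Remember that the stock contributes about 10 µM to the reaction. Now let 50 µL sit in each well. For how long? That is not established, so try longer waits until the rates agree.

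Only then add 50 µL of 2 mM acetyl-CoA in 70 mM Bicine pH 8.0. Allow up to five minutes at 22°C, using less time or enzyme if consumption exceeds about 10%. Stop with 100 µL of 6 M guanidine-HCl, and follow with 100 µL of 0.4 mM DTNB containing 1 mM EDTA, both in 100 mM Tris pH 8.0. Read at 412 nm against enzyme-free blanks and thiol standards.

Fit v = Vmax·Sⁿ/(Kⁿ + Sⁿ), where S is polyamine concentration and K gives half-saturation, with n free and then fixed at one. Compare the substrates' curves per unit of enzyme.

Evidence across homologs is thin and the mechanism is unproven, so run unprimed enzyme under identical conditions and report the addition order. Neither curve tells you which state predominates in the living bacterium.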